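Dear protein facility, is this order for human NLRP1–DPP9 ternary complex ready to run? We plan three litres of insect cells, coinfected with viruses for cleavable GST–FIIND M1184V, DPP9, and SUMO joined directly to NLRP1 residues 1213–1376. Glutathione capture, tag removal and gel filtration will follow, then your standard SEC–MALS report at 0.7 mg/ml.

People often worry about GST dimers inflating the mass, but your tag comes off first. Your order also resembles ones where copurification conceals an unfinished assembly. For that to happen, something needed after the initial binding must be missing.

With this complex, it is usually free UPA. Autocleaved FIIND stays tightly assembled, so preparations that rely on it can coelute nicely and then give bare DPP9 dimer on SEC–MALS. Labs' experiences of that are mixed.

Your third construct, though, is UPA itself. The cells' SUMO proteases will expose its native N-terminus, so your supply doesn't depend on FIIND coming apart.

We can run the order unchanged, discarding void and oligomer fractions as usual. When the standard report arrives, check the leading part of the double peak, which should be about 250–265 kDa.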